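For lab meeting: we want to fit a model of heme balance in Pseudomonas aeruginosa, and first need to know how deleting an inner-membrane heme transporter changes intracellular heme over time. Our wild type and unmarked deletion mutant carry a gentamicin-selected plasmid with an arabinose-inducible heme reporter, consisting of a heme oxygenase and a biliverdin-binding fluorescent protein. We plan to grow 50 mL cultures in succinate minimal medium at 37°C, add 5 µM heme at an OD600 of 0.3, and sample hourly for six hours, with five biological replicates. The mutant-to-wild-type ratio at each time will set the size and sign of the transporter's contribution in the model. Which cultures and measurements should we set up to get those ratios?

Can I simply divide mutant fluorescence per OD by the wild-type value? Only if the signal is proportional to current heme, with the same proportionality in both strains.

Could the markers or inducer break that? The deletion is unmarked, both strains receive gentamicin, and P. aeruginosa does not grow on arabinose, so these are unlikely culprits. Pigments could differ with iron status, but matched empty-vector cultures would capture that background.

Would both strains make equal amounts of working reporter? Nothing stated ensures it. Heme is also an iron source, so the deletion could alter growth, plasmid copy number or expression. Heme oxygenase also needs oxygen, which may fall unequally as the cultures thicken. A dimmer mutant might therefore contain just as much heme, or more.

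Would normalizing to reporter protein fix that? It corrects abundance, but what is being counted? The reporter destroys heme and retains the resulting biliverdin, so fluorescence reflects accumulated conversion, offset by dilution and turnover. A strain whose heme rose early and then fell could stay brighter after its pool became smaller. The reporter could also drain the pool. Because your ratio sets both size and sign, I cannot dismiss these risks without an independent measurement.

What would I set up, then? I would grow both strains with reporter or empty vector, each with heme or solvent, giving 2 × 2 × 2 × 5 = 40 cultures in five complete blocks. All receive identical aeration, gentamicin and arabinose, with induction well before heme addition. Just before addition and hourly thereafter, I would read OD600 and washed-cell fluorescence, subtracting the matched empty-vector signal per OD.

My two precautions would be to quantify reporter protein by immunoblot and to measure heme per total protein directly by LC-MS in small, thoroughly washed pellets. Fit the model to the direct ratios from empty-vector cultures, treating them as total cell-associated heme, and use normalized fluorescence as evidence of cumulative cytoplasmic availability.

I expect lower early reporter signal in the mutant if this is an importer, but I am unsure of the later sign, because synthesis and degradation may compensate.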